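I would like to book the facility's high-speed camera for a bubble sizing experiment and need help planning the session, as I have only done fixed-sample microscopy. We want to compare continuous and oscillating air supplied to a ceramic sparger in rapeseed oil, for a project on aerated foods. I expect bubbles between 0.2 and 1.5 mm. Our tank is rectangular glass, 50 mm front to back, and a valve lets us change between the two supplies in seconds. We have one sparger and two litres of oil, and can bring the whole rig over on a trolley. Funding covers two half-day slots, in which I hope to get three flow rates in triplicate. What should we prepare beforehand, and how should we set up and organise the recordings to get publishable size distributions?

Plan each slot so that all continuous recordings come before any oscillation. In viscous liquids, oscillation can leave a ceramic making smaller bubbles, probably by drawing liquid into its pores. This may last half an hour or until it is dried, so alternating supplies could understate the difference.

Spend the first slot on setup and one pass through the flows in each mode, and the second on two passes per mode. Leave a few days between to test your analysis and to degrease and dry the tank and sparger, then confirm that the original continuous sizes return.

Beforehand, rehearse with a phone on continuous air to choose flows and settling times, and tune the oscillator with the sparger isolated. Arrange to match the flow actually passing through the sparger in both modes, for example by collecting the outlet gas, since pulsing misleads rotameters. Time how long the oil takes to clear, as a 0.2 mm bubble needs roughly five minutes to rise 10 cm. Ask the facility for a macro or telecentric lens and a flicker-free LED panel, and bring a ruler, thermometer, spill tray and large SSD.

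Use backlit imaging, so bubbles appear as dark outlines. Set the camera square to the glass, viewing a fixed height about 3 to 5 cm above the sparger. Aim for 10 to 15 µm per pixel, giving at least 13 pixels across your smallest bubbles. Start at f/8 with a 100 µs exposure. Each session, photograph the ruler in the oil at the plume's plane, lock the focus and take a bubble-free background.

Randomise the flow order within each mode and keep gas flowing between runs. Allow about ten minutes for each of the 18 runs, and repeat the opening condition just before switching to oscillation to check drift. Carryover isn't certain in your oil, so if time allows, finish on continuous air and report that separately. Keep the oil within 1 °C, because viscosity affects size.

For sizing, record about two minutes at 1 to 2 frames per second, since high-speed footage counts the same bubbles repeatedly. Add a short 1,000 fps clip at the sparger to show formation. In Fiji, measure at least 500 sharp bubbles per run with fixed rules for focus and overlaps. Report distributions, medians and Sauter mean diameters for each session. Passes within a session are repeated measurements, so this gives two independent replicates. A true triplicate needs a third sequence from a clean, dry sparger, so buy a matching spare if you can.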